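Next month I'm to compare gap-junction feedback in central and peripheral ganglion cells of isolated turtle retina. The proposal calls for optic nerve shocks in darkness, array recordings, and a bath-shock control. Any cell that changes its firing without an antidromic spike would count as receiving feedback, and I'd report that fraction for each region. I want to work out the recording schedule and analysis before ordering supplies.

The phrase “changes its firing” could cover two different things. In isolated retina, nerve shocks can produce brief excitation that survives a gap-junction blocker, alongside longer suppression that the blocker usually removes. I don't know whether turtle behaves that way, which is my reason to check before pooling them. Otherwise I could inflate both regional fractions. An absent antidromic spike and a negative bath control wouldn't establish that a response came through the network.

I'll preserve about 5 mm of nerve and secure the end with a suction electrode. My starting settings will be 100–200 bipolar pulses in darkness, at 10–50 V and 0.02–0.5 ms, with 1–1.5 seconds between them. I'll analyze cells with spontaneous firing above 1 Hz, since I need enough activity to detect a drop.

My bins will have edges at 0, 10, 20, 40, 80, 160, 320 and 640 ms. I'll compare their rates with the last 320 ms before stimulation, drawing 10,000 bootstrap resamples and applying a Bonferroni-corrected threshold of 0.05. I'll classify an increase in the opening bin as antidromic, remembering that the artifact blanks a few milliseconds. Later excitation and suppression get their own columns.

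Most of my effort must go into following the same cells before and during 100 µM meclofenamic acid. Losing only suppression would make coupling an unlikely sole explanation for excitation. I'd then need confirmed uncoupling and a glutamate-blocker test before using the word “intrinsic.” Losing both, with antidromic spikes and baseline activity preserved, would let me consider coupling for both. Persistent suppression would send me to verify the block independently before deciding anything.

I'll also schedule separate recordings before and during 100 µM picrotoxin plus 1 µM strychnine, again scoring both phases, to learn which depends on inhibition.

So the blockers go on the order. If I can't get them, I'll report regional fractions of cells excited and suppressed by nerve stimulation, with the mechanism left open. If I can, I'll compare center and periphery one phase at a time, using the drug results to decide what counts as feedback.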